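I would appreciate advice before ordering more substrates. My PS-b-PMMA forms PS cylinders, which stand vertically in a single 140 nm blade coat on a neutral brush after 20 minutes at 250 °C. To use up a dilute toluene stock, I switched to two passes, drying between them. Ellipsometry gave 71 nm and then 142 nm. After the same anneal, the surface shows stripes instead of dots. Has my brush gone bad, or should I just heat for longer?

Suspect the second pass first. Your thicknesses add, so the first coat survived. Each layer can apparently order before the boundary heals, and longer heating may preserve that orientation. This mechanism is inferred, so test it.

On one brush batch, prepare a 70 nm coat, a 140 nm coat and two stacked 70 nm coats. Quench after 5, 60, 300 and 1200 seconds, then compare cross-sections to see how a thin layer orders and how two join. If the stack stays horizontal while the thick coat stands vertical, return to one pass.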